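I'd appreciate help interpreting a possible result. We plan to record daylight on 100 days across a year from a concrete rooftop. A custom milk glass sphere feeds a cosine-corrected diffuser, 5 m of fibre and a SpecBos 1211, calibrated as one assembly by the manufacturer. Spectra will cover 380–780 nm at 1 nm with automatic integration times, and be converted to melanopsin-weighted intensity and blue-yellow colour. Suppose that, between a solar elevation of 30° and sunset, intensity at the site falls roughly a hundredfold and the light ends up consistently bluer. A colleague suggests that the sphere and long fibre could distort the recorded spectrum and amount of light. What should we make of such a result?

Your colleague is right that milk glass and fibre lose light, and do so unevenly across wavelengths. However, the manufacturer calibrated the whole assembly, so those losses are already accounted for. Any remaining fixed error would apply at both solar elevations and cancel in the ratio at each wavelength. To create your trend, transmission would have to change substantially and repeatedly as the sun descended. Dirt and ageing act too slowly, and temperature effects should be far too small.

The sphere's angular response is a separate consideration, because the light changes from mostly direct sun to mostly diffuse sky, with some reflection from the concrete. Imperfect uniformity might alter the intensity ratio by roughly tens of percent, which is small beside a hundredfold fall. It is also unlikely to mimic the large colour difference between sunlight and skylight. The concrete's reflection is part of the real light at your site.

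I would take the result as a real change in the light there. Daylight falls from roughly tens of thousands of lux at 30° to hundreds at sunset, both comfortably measurable with automatic integration. Although the setting sun looks red, its direct beam becomes weak, so your sphere increasingly samples blue skylight, while the long path through ozone removes yellow and orange light. You can report that melanopsin-weighted intensity fell about a hundredfold and the light was bluer by sunset, specifying that it was collected from all directions on that rooftop.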